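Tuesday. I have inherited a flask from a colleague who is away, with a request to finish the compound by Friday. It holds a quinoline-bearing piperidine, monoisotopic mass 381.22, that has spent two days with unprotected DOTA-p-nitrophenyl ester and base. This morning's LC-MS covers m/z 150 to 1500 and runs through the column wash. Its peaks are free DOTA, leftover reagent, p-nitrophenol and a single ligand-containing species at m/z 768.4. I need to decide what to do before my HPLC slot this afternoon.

I know this reagent can leave extra nitrophenyl groups on the chelator, and that calls for 3 hours at 70 °C before purification. Here they would show as later peaks at 889.4, 1010.4 and 1131.5. The run covers all three masses, yet the only conjugate is the desired one, so heating has nothing to recover. I will remove the solvent and run C18 in water/acetonitrile with 0.1% TFA, locating nitrophenol at 317 nm. Then I will freeze-dry the metal-free fractions that reach 95% purity.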